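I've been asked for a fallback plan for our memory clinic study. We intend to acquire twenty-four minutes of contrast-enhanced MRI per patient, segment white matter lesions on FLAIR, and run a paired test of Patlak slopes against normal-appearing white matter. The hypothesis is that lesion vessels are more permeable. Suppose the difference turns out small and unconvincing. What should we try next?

Before asking for more patients, I notice that we're measuring passage per volume of tissue while hypothesising about passage per area of wall. Those agree only if equal volumes contain equal areas. Where the area shrinks as it becomes more porous, the changes offset each other, and a bigger sample just estimates the net result more precisely.

Lesions can have fewer, wider vessels, so their slope, roughly permeability times surface, might barely rise despite leakier walls. We could abandon a correct hypothesis. Controlling for plasma volume (vp) might even reinforce the mistake, because wide vessels hold more plasma per unit surface and the model would credit them with wall they don't have. I can't assume this describes our patients, as groups report both higher and lower lesion vp.

The fallback must therefore address both ingredients of the slope. I'll take slope and vp from each region's averaged curve, see which way vp differs, and plot one against the other to check overlap and linearity. Next I'll fit repeated-measures models with and without vp, and report both contrasts with confidence intervals beside the vp results. If adjustment removes what little difference there is, I'll call permeability unresolved. I'll also ask now to add vessel architecture imaging, so that we can divide the slope by a separate surface estimate.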